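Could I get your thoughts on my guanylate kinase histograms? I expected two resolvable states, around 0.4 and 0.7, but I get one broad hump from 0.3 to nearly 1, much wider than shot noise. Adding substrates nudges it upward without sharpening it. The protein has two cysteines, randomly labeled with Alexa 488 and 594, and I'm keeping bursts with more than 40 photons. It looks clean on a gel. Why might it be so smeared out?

My best bet is dye behavior made worse by random labeling. You have two donor and acceptor arrangements, and if either site quenches or traps a dye, they give different apparent efficiencies. Substrates could then shift the mixture without sharpening it.

First, though, reanalyze what you have with a threshold of 100 to 150 photons, since 40 blurs neighboring states. If you have alternating excitation, gate on stoichiometry and remove bursts with acceptor bleaching or blinking. Then run burst variance analysis. Excess variance within bursts suggests millisecond exchange, which is quite plausible for this enzyme, while variance at the shot noise limit points to static or slowly exchanging species.

Next session, measure lifetime and anisotropy for each dye on the single-cysteine mutants. Different lifetimes between sites, or anisotropy above about 0.2, implicate the dyes. Move the offending site, change the dye, or label sequentially and separate the species by ion exchange. Run a DNA standard too, as broadening there indicates alignment trouble.

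A clean gel doesn't establish folding, so also check the labeled enzyme's activity, and repurify if it is low. If dyes and activity pass, try saturating GMP plus AMP-PNP and magnesium to favor closure. Should the width persist, treat it as real dynamics and fit it with photon distribution analysis or H2MM.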